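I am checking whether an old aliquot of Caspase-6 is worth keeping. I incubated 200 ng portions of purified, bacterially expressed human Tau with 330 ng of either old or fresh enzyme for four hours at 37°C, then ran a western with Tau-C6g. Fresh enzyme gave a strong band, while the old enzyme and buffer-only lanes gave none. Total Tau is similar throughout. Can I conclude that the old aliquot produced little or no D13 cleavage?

The usual approach is to read an empty lane as little or no cleavage, and its weakness is that Tau-C6g can miss cleaved Tau extracted from brain. The antibody also stains paraffin brain sections that lack its epitope, so tissue results need care in both directions.

Your substrate, however, is purified recombinant Tau, whose cleaved form this antibody detects on denaturing blots. There is no tissue to supply a cross-reacting target. Every tube held the same substrate, so the fresh-enzyme lane shows that the product would have been visible, and the buffer lane shows that intact Tau is not detected at your dilution. Similar total Tau rules out a loading failure.

Go ahead and read the blot in the ordinary way. The old aliquot produced no detectable D13 cleavage in four hours, under conditions in which fresh enzyme worked. Record the amounts, incubation time and exposure with the image, discard that aliquot, and use the fresh stock for your next digests. You need no brain-derived controls for this decision.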